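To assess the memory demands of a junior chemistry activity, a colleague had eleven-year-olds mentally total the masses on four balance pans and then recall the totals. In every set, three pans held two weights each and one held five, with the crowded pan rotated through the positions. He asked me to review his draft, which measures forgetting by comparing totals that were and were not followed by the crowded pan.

This standard comparison puts every five-weight total in the shorter-delay group. Children tend to recall multi-step answers worse, even though the adding precedes the wait, so that group is handicapped and forgetting can vanish or reverse. Rotation does not help.

He should compare delays among two-weight totals at the same position. He should also add sets with varying numbers of crowded pans, then fit logistic recall on child, categorical position, session, own pan type and later crowded pans. The own-pan term will show how far the cost carries over to weights.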